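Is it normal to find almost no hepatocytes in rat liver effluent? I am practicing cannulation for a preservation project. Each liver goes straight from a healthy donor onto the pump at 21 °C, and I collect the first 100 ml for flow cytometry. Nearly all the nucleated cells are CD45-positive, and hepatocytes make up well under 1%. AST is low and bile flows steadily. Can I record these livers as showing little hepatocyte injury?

Counts like yours arise when perfusion washes leukocytes out of a liver whose hepatocytes remain firmly attached. A low early hepatocyte share can mislead after prolonged cold storage, because badly injured livers release intact hepatocytes late and need grading from hours of recirculated perfusate. Your livers go directly from donor to pump, so there is no storage injury to hide. Fresh livers shed very few hepatocytes either early or late, and your AST and bile agree with that reading. Record them as showing little injury, and report the percentages and absolute counts you already have.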